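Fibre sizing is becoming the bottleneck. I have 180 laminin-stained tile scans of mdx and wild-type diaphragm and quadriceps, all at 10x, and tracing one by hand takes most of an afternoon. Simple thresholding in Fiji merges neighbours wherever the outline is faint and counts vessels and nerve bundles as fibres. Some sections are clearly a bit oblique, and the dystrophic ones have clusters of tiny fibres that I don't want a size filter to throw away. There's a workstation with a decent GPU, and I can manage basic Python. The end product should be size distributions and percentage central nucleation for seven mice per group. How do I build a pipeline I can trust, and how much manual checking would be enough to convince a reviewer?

I would use Cellpose, fine-tuned on your own sections, and measure its masks in Python with scikit-image. It copes with faint outlines far better than thresholding. Start with the pretrained model, correct 20 to 30 crops of about 100 fibres each in its interface, and retrain. Include both muscles, both genotypes and plenty of tiny fibre clusters, leaving vessels and nerves unlabelled so it learns to ignore them. Keep full resolution, lower the minimum mask size, and process large scans in overlapping tiles. If you prefer Fiji, LabelsToROIs can measure the same masks.

Exclude folds, tendon and any remaining nerves or vessels with hand-drawn regions, and drop fibres cut by the image edge. That avoids an aggressive size filter. Report minimum Feret diameter, which tolerates moderate obliquity, and reject clearly longitudinal regions by a rule fixed beforehand. If the smallest fibres are only a few pixels wide, check some at 20x, ideally with embryonic myosin staining.

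Central nucleation needs a nuclear channel, so if you lack DAPI, restain or use adjacent sections. Segment nuclei with StarDist and call one internal when its centre lies inside the fibre mask after shrinking it by about 20 to 25% of its minimum radius. A fixed erosion would erase the tiny fibres. Tune this against your own scoring, expecting only a few percent at most in wild type.

There is no formal validation standard, but one random crop per muscle per mouse, giving 28 crops and roughly 3,000 fibres, should be convincing. Annotate these blind and keep them out of training. Report precision, recall and Bland-Altman agreement for diameter and central nucleation, separately by genotype and for small fibres. I would aim for precision and recall around 0.95 and diameter bias below 5%. Have a colleague repeat several crops to show human disagreement.

Finally, freeze the settings, run everything and glance over every overlay. Calculate distributions per mouse, because your n is seven.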